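Dear colleague,

Does finding a modification tell you where it is? A maleimide dye is supposed to label a protein's cysteine, but when a disulfide blocks that site, prolonged incubation labels amines. You obtain a fluorescent probe that may even work in binding assays, with its dye in the wrong place.

Similarly, an aryl azide is supposed to wait for copper and an alkyne. At millimolar concentration it can instead attach to a particularly reactive cysteine, giving an adduct nobody ordered. Each reagent has more possible partners than its user had in mind.

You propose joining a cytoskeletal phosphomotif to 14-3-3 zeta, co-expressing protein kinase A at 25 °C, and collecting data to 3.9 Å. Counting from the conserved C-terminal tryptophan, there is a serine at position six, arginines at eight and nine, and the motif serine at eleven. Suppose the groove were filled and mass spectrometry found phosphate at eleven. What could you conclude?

Your kinase corresponds to those reagents, and serine six to the unintended partner. There is a difference, though. Locating a dye settles its case, whereas locating your phosphate doesn't establish what the groove selected. You would know that eleven was phosphorylated, and might wrongly report it as bound.

On slender evidence, the kinase can apparently phosphorylate a linker serine with downstream arginines, and 14-3-3 can bind it reversed. Trace and count from each nearby tryptophan, symmetry mates included. Six residues reach about 21 Å between alpha carbons, so a longer span excludes six, although a shorter one cannot exclude eleven. Refine the surviving candidates in both directions, and make your next linker without serine or threonine.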